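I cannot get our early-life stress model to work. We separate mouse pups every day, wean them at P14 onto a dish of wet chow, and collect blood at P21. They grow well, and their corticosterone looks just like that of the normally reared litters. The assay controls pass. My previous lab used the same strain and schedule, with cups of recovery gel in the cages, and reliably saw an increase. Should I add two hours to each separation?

Look at the food before lengthening anything. Normal weight and resting corticosterone are expected on wet chow and do not mean that the procedure failed. Gel that is low in protein and lacks vitamins can produce the rise, possibly through malnutrition. Get your former lab's composition sheet and feeding regimen. Since the evidence is limited, compare both foods against normally reared controls, using several litters each and humane growth endpoints. Then either keep chow and consider behavior or stress reactivity, or use gel and report combined separation and nutritional stress.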